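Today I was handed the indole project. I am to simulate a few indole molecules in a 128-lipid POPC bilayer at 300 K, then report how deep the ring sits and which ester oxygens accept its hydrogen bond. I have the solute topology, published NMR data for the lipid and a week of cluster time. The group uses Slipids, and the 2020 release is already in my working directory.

The newer release tempts me with better glycerol order, but my depth markers are the esters, which it brings level. It also makes sn-1 order errors about four times larger. Area per lipid won't warn me.

I'll run indole-free POPC identically under the original and 2020 parameters. I'll score each chain's order against NMR separately, look for false sn-1 splitting above 0.02 between hydrogens on C2 or C3, and require a deeper sn-1 ester beyond block-averaged noise. I expect to keep the original. That offset rests on structural reasoning, so I'll repeat key indole runs with both.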